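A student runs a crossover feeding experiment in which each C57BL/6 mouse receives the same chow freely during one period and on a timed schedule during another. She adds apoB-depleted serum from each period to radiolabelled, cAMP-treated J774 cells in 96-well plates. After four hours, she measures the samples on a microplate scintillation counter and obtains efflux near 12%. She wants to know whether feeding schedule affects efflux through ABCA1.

1. How much of her reading is likely to come from ABCA1?

About 1 percentage point is likely, within a tentative range of 0-2.

2. Why might she guess much more?

ABCA1 contributes substantially with human serum, but that precedent can mislead severalfold in mice, where other routes dominate the total.

3. How can she find out?

She should assay every sample with and without cAMP, at least in triplicate, and correct for blanks. She then subtracts untreated from treated efflux and compares these differences between periods within each mouse.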